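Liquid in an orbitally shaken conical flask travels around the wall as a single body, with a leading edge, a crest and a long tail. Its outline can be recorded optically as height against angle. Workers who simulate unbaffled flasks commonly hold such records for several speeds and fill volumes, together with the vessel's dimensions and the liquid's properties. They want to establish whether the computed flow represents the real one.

The most consequential choice is how the base joins the cone. A quarter torus topped by a cone leaves a slight kink. Static reasoning suggests that this is harmless, since the wall moves by under a millimetre. Yet the computed crest and tail can drop by as much as 15 mm or so, probably because the kink disturbs liquid passing over it. Agreement with an inviscid model of the same shape cannot reveal the fault.

1. **Build a tangent wall.** Measure the maximum inner radius R, corner radius r and cone angle α from vertical. Carry the arc through 90° + α, meeting the cone at height r(1 + sin α) and radius R − r(1 − cos α).
2. **Solve the flow.** Use volume of fluid with k-ω SST and wall cells of about 140 µm. Apply gravity and a rotating horizontal acceleration (2πn)²d₀/2, where n is revolutions per second and d₀ is orbit diameter. A laminar model may miss about half the power.
3. **Extract the outline.** Plot the height at liquid fraction 0.5 against angle from the centrifugal force, at 0.05–1 mm from the wall. A nearly level trace is film, so move inward until the shape stabilises.
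4. **Compare each region.** Crests should match or lie up to 3 mm low. Viscous leading edges may lag by about 15°. Tails are least certain, but a low tail with a shoulder at junction height implicates geometry. Contact angle, surface tension and unresolved water film are unlikely causes.
5. **Check power.** Compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here d = 2R, V is fill volume, ρ is density and Re = ρnd²/η for viscosity η.

This procedure applies to 250 mL glass flasks on a 25 mm orbit, at 15–40 mL, 150–450 rpm and about 1–17 mPa·s. How the kink's effect varies across that range is uncertain, and running both shapes will show its local size. Baffles, non-wetting walls, shear-thinning liquids and out-of-phase motion need separate validation.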